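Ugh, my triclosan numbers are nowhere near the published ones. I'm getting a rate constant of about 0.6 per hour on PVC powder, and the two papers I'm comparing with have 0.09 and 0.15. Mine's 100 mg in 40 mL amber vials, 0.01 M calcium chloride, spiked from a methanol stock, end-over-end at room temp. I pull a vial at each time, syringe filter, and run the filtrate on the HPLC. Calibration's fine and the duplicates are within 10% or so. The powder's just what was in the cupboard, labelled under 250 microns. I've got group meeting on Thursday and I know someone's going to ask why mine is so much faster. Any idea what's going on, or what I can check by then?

My best bet is particle size. "Under 250 microns" is only an upper limit, and diffusion rates scale with the inverse square of size, so grains 2 to 2.6 times smaller would explain your whole gap. PVC grains are also often porous, and any plasticiser speeds uptake further.

Two other causes are worth checking:

- Triclosan may be sticking to the syringe filter, especially if it's nylon, which looks like instant uptake and inflates k. Compare a spiked solution before and after filtering, and run PVC-free vials through the whole procedure. If you lose more than 5 to 10%, centrifuge in glass, or try glass fibre or PTFE and discard the first few mL.
- The fits may not be comparable. Diffusion into plastic starts with a fast burst, so a pseudo-first-order curve forced through zero can inflate k severalfold, especially with early sampling or a short run. Heavy depletion of the solution also raises k. Check the papers' units, model and solid loading, then refit over their time window with their method. Also try q = qe − (qe − q0)exp(−kt) with q0 free and (0,0) omitted. If you've reached a plateau and k drops sharply, early uptake or filter loss was inflating it. Above about 10% depletion, that k is still specific to your loading.

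I'd do the filter test today, since it takes an afternoon and is the one that could invalidate your data. Good calibration and duplicates won't reveal a consistent loss. Then photograph the powder under a microscope, size about 100 grains and compare with the papers. An ATR-FTIR spectrum is quick too, and a strong ester band near 1725 cm⁻¹ suggests plasticiser.

If there's time, sieve out a coarse and a fine fraction and sample each at 0.25, 0.5, 1, 2, 4, 8, 24 and 48 hours, with controls. Keep methanol at or below 0.1% and note the pH, because triclosan ionises around pH 8. Faster uptake by the fines supports the size explanation. If nothing stands out, extract the powder with methanol to confirm that the missing triclosan is really there.

On Thursday, show your curve with both fits, the filter recovery and the size comparison. If the controls are clean, you can say that k depends on the powder, test conditions and fitting method, and a four to sevenfold difference between studies is unsurprising.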